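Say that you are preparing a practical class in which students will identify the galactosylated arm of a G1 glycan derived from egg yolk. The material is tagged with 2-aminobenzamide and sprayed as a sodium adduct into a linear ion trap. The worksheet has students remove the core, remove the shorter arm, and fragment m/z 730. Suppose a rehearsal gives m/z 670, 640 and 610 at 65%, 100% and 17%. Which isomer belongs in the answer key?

**Likely explanation:** These heights reduce to about 4:6:1 for the 60, 90 and 120 Da losses, which is what 6-G1 gives when its 3-arm comes off last. The better-known 1→6 pattern, 5:3.5:1, appears when the core comes off last. Students who equate a base peak at m/z 640 with 1→3 will choose the wrong isomer, and those given just one 1→6 reference may report a mixture.

**Test:** Divide the height at m/z 640 by each of the other two. Both quotients must reach five for 1→3. Here the quotient against m/z 670 is only about 1.5. Next, swap the two cleavage steps and record the spectrum again. A return to roughly 5:3.5:1 confirms 1→6. If the pattern fails to return, hold off assigning it, inspect for equal-mass fragments, and run authentic 6-G1 and 3-G1.

**Remedy:** Print both 1→6 ratios on the worksheet, each beside its cleavage order, along with the fivefold requirement. Once the swapped run shows the expected change, put 6-G1 in the key.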